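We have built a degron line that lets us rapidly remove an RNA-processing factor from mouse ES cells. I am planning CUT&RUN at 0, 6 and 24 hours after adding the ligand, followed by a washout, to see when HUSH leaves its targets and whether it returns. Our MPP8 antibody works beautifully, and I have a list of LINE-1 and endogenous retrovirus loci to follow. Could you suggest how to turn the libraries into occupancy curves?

CUT&RUN reports where an antibody's target sits, whichever complex has brought it there. MPP8 belongs to HUSH but also associates with KRAB zinc finger–TRIM28 complexes, and both can occupy one LTR element. An MPP8 curve may therefore stay flat or climb while HUSH is leaving. Build the time course around TASOR, which defines the complex.

First, tag endogenous TASOR in the degron line, since antibodies against it are troublesome. Collect TASOR and MPP8 at every time point, including washout. A baseline TASOR map alone cannot show departure or return. Map TRIM28 and H3K9me3 too.

Second, use time zero to separate sites with both subunits from sites with MPP8 only. Do not require H3K9me3 of a HUSH target, or you may discard over half of them.

Third, split the shared sites into TRIM28-positive and TRIM28-negative sets, then by H3K9me3 and repeat family. Never average LINE-1 and LTR loci into one curve.

Fourth, plot log2(normalized signal at time t/normalized signal at time zero) for each subunit in each set. Take HUSH timing from TASOR. Where it drops as MPP8 rises, describe loss of HUSH with increased independent MPP8 binding.

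Fifth, draw the same curves for MPP8-only sites. A simultaneous rise at those with TRIM28 suggests a process outside HUSH, although it would not prove that released MPP8 moves there.

Finally, follow subunit levels by immunoblot, their association by co-immunoprecipitation, and silencing by LINE-1 ORF1 protein. These help distinguish failed targeting from breakdown of the complex.

The divergence is known from a single cell type, and its timing in your system is an open question. MPP8 can stand in at loci that lack TRIM28 and where your two curves agree. Without TASOR, HUSH kinetics at TRIM28-bound loci will remain undetermined.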